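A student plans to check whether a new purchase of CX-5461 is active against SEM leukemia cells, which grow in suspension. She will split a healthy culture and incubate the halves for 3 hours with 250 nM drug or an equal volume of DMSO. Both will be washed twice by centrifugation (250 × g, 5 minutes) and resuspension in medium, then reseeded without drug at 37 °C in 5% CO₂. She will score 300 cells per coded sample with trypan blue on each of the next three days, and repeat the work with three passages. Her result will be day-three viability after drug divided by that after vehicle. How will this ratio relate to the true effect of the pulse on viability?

Let's start with what happens to both halves. Each is spun and resuspended, so we might worry that handling kills cells and the drug gets the blame. But 250 × g for five minutes is gentle, routine treatment for suspension leukemia cells, and we would expect it to cost a few percent at most. The vehicle half pays that cost too. If washing leaves 95% viable and the drug halves that, we get 47.5 divided by 95, which is still 0.5.

For washing to distort the ratio, the drug would have to make cells much more fragile within three hours, so that the spins killed or selectively removed them. Death from nucleolar stress and DNA damage generally develops over many hours to days, so we expect the cells to be largely intact at washing. Any such interaction should be small.

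Next we ask what the dye sees. Trypan blue scores membrane integrity among the cells still present, so arrested and early apoptotic cells count as viable, and fully disintegrated ones are missed. By day three, substantial killing should have produced plenty of blue cells, and her daily counts will show its course. Arrest without death would leave viability high, but that is a correct answer for this endpoint.

So we expect her ratio to be a fair estimate of the pulse's true effect on day-three viability, with no meaningful bias from washing. A ratio consistently below one across the three passages can be attributed to the drug, and the plan can go ahead as written.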